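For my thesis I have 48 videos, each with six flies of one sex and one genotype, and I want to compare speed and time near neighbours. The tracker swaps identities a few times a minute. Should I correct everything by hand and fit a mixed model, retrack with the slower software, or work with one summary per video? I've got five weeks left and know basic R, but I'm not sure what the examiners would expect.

Use one summary per video. The six flies influence one another, so the video is your independent replicate, and a mixed model on corrected tracks would give much the same answer after weeks of work. Neither group-average speed nor time near neighbours requires knowing which fly is which, and you can confirm that by correcting a few videos by hand and comparing their summaries. Retracking is only worthwhile if you need individual histories, or if flies often vanish when they touch.

Do check that last point first. Watch a minute from two videos per group with the tracks overlaid, looking for jumps and merged flies. Jumps inflate speed, so drop steps that are physically implausible. Merges undercount proximity, so count a merged pair as near each other. If losses are common or differ between groups, retrack a few videos overnight and compare the summaries before committing to all 48.

For each video, calculate mean speed and the proportion of fly-frames with a neighbour within a fixed distance, using the same time window throughout. Two body lengths, about 5 mm between centres, is a reasonable threshold. Choose it before comparing groups, then check that a somewhat smaller or larger one tells the same story. Also report the edge and centre separately, dividing them where the occupancy peak beside the wall ends, because whole-arena averages can hide differences in the centre.

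With your 48 rows in R, fit lm(speed ~ genotype * sex + day), with recording day as a factor if there were several, and do the same for proximity. Inspect the residuals, and try log speed or logit proximity if they look poor. The emmeans package will give you genotype differences within each sex, with confidence intervals. Bear in mind that flies hugging the wall meet more often by chance. To check, combine tracks from different videos of the same group into artificial sets of six and compare their proximity with the real values.

Examiners will mainly want the right unit of replication, plots showing every video, effect sizes and a frank account of tracking errors. State the arena's internal height too. If it was under about 3 mm, note that confinement could contribute to a sex difference in walking, since a low ceiling can affect females more, probably because they are bigger. Allow a week for checks and a week for analysis, show your supervisor the plan now, and keep three weeks for writing.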